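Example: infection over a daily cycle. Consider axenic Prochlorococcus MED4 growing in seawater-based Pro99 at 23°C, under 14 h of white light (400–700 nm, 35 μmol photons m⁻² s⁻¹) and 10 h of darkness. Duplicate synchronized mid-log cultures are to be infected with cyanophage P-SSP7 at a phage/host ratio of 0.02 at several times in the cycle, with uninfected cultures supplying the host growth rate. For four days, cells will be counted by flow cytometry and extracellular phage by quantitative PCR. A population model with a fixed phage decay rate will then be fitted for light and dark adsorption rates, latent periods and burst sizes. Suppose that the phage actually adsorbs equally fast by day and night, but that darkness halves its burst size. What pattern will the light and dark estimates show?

The model uses one decay rate for day and night, although sunlight can inactivate phage. To bias the fit, the lamps would have to remove an appreciable share of infective phage each day. Sunlight damage, however, comes mainly from ultraviolet, which is absent here, and 35 μmol photons m⁻² s⁻¹ is only roughly 2% of full midday sun. Any extra daytime decay should be slight beside a twofold change in yield per infection, so a fixed rate is reasonable.

The fitted adsorption rates will therefore be about equal in light and dark, while the dark burst size will be roughly half the light value. Nothing in the supposition requires the latent periods to differ.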